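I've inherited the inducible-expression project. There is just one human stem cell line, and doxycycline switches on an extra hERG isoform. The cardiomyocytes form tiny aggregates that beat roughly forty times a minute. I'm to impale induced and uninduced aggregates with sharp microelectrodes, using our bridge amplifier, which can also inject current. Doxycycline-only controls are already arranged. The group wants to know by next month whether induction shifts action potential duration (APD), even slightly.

I should give free-running APD90 the same standing as paced APD90, naming both in advance and correcting for two tests. Driving everything at one rate is tempting, but if this isoform speeds hERG closure, less outward current will remain late in diastole. Natural beats would then launch from a more positive voltage, probably changing which channels are available. An early stimulus could remove the very difference I'm after.

For each impalement, I'll do the following.

1. I'll collect 1–2 minutes of steady, undriven activity with no holding current.
2. I'll inject 3 ms pulses at 1.2–1.3 times threshold at 1 Hz, waiting about a minute for APD to settle. If natural beats break through, I'll take the slowest rate that controls both groups.
3. I'll work down towards 0.2 Hz if the aggregates allow it, then try 2, 3 and 4 Hz, logging the fraction that follow. Long-APD aggregates fail first, so the fast rates can't carry my conclusion.
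4. I'll average ten or more consecutive stable beats per condition for APD20, APD50, APD90, cycle length, amplitude and maximum upstroke velocity.
5. I'll read both the diastolic trough and the take-off voltage just before the upstroke or stimulus. The troughs can match while take-off differs.

Suppose only the free-running APD changes. If the longer-APD group beats at least as fast, rate is an unlikely cause. If it is slower, I'll compare aggregates with overlapping cycle lengths. Any correction formula must first work on my paced data, since it could overcorrect.

Then I'll look for depolarised take-off, a slower upstroke and longer APD20, with the take-off gap closing under stimulation. That would point to diastole, although the mechanism is inferred and thinly supported. I can check it by measuring hERG deactivation, even if current densities match, and by recording monolayer field potentials at 0.8 Hz, where a difference may survive pacing.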